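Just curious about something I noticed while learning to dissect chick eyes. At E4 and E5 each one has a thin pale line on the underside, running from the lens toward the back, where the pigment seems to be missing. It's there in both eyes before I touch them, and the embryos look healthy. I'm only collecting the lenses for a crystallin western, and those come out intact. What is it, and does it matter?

That's the optic fissure, also called the choroid fissure, and it's completely normal. As the optic cup forms, a groove remains along its underside, letting mesenchyme and blood vessels enter the eye. Its edges meet and fuse over the following days, so at E4 and E5 you see the seam as a pale line against the pigmented epithelium. Most of it disappears later, while the part near the optic nerve is where the pecten develops.

It won't affect your crystallin western. The lens forms separately, from surface ectoderm, and yours are coming out intact, so carry on as you are. The line is also a handy landmark while you're learning, because it always marks the ventral side of the eye.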